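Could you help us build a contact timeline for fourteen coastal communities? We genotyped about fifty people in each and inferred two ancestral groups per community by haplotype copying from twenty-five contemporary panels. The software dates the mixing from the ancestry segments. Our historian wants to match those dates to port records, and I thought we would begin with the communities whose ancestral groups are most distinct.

Before matching dates, check whether your donors can distinguish those groups. High Fst between sources says little about segment accuracy, because all the separation comes through the panels. Take each panel's Fst to the two reconstructed groups, u and v, and compute 2(u − v)²/(u + v). The panel average is Rst, a better though still weak guide. Order your communities by it. For the lowest, see whether both groups share their nearest panel, and redate them another way. Limited evidence suggests such fits can give much too recent dates despite tight bootstrap intervals.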